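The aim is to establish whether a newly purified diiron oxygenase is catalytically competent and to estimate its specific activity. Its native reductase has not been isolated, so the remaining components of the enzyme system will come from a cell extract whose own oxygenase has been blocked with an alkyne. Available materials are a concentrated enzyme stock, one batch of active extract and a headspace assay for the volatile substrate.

Dosing is the main design decision. The extract holds a fixed supply of partner proteins, and excess oxygenase probably spreads them across incomplete complexes. Loading heavily to improve the signal can therefore reduce total turnover until good enzyme appears inactive.

1. We will measure extract protein and hold it at about 3.3 mg/mL.
2. The reference dose will be 0.1 × the extract protein mass, or 0.33 mg in a 1 mL assay. We will run one quarter, one half, one and two times this amount. As little as 2.5 times the reference may fail.
3. Extract will be incubated for 15 minutes at pH 7 with 1% headspace propyne, 5 mM NADH and 5 mM DTT, after which the headspace will be replaced.
4. Each run will include a buffer blank for physical losses, blocked extract for residual activity and mock-treated extract to confirm that the partners work. Another mock-treated vial will receive the top dose to expose inhibition.
5. Vials will receive substrate, about 200 ppmv in the case of isoprene, and equilibrate at 30 °C. Reactions will be started with NADH and sampled every 3 minutes for 15 minutes.
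6. We will report (supplemented rate − blocked rate) / mg oxygenase from the proportional part of the series only. This is an apparent specific activity, since it depends on partner supply.

A negative result will trigger a repeat with less oxygenase, or with purified ferredoxin and coupling protein equimolar with it. Extract will remain the reductase source, because a substitute may reduce ferredoxin without supporting turnover. Continued failure will prompt checks for two irons per αβγ unit and for the small γ subunit.

The reference ratio derives from limited work on isoprene monooxygenase, and the explanation is unproven. Our own dose curve will therefore set the final loading.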